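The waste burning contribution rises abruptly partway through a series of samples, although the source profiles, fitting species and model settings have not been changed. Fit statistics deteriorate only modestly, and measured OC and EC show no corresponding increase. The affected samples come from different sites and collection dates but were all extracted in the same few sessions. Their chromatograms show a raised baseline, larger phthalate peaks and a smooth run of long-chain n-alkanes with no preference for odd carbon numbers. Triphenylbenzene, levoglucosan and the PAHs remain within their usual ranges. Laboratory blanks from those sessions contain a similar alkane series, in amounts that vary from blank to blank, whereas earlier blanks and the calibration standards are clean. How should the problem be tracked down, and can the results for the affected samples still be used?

This looks like contamination during extraction, probably from paraffin wax and plastic, with the model reading the extra alkanes as waste burning.

Check what changed in those sessions, especially Parafilm, solvent lots, cap liners and evaporator tubing. Run concentrated solvent alone, then blanks through each step, and compare rinses of suspect items with the alkane pattern. Replace the culprit, bake glassware at 500 °C and confirm clean blanks.

The results are probably salvageable, but the blanks vary too much for subtraction. Refit all samples without the affected alkanes or any phthalates, relying on triphenylbenzene for waste burning and checking hopanes for interference. If the jump disappears and clean samples barely change, report the refits with a flag, though vegetative detritus may become unresolvable. Otherwise, extract spare filter portions or exclude those estimates.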